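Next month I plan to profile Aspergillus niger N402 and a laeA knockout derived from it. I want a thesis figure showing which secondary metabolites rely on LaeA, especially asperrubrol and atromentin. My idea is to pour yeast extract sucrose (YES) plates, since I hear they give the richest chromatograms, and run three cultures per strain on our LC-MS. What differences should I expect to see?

Expect both compounds to remain in your knockout on YES, though not necessarily at parental levels. On Czapek yeast autolysate (CYA) agar, it will make little or none of either, and the same goes for JBIR86. Nobody knows why the media differ, but your proposed figure could make all three look independent of LaeA.

Make CYA your main medium. If you can, retain YES for the few compounds the parent makes only there, and add liquid nitrate minimal medium. The liquid shows the asperrubrol loss and a large gain in another compound, but misses atromentin and JBIR86.

Incubate triplicate plates for seven days at 25 °C in darkness. Cut three plugs of about 0.6 cm² from each, extract with ethyl acetate, dichloromethane and methanol, dry, and redissolve in methanol for injection.

Record harvest pH too. These mutants fail to acidify some media, which might contribute to the losses, so a pH difference calls for a buffered repeat before you claim direct regulation.

Draw one panel per medium, showing gains as well as losses.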